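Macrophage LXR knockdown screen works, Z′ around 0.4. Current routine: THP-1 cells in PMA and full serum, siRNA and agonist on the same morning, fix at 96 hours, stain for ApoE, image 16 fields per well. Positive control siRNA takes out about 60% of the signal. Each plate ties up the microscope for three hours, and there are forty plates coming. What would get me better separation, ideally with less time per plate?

Give the siRNA a head start. The agonist is probably building up ApoE before LXR is depleted, raising your floor.

1. Transfect, wait 72 hours, then add agonist for the last 24. Compare a 48/48 split on the same control plate.
2. Try 1 to 2% or lipoprotein-deficient serum after transfection to reduce background LXR activation, checking cell survival.
3. Reanalyze existing images using four, six and nine fields. If Z′ holds at four, plates should take roughly 45 to 60 minutes. A 10× objective helps preserve cell counts.
4. Make sure the positive control hits both LXRα and LXRβ, since they compensate.

If separation stays poor, run APOE siRNA to find the staining floor, or try a supernatant ApoE ELISA, which skips the microscope entirely.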